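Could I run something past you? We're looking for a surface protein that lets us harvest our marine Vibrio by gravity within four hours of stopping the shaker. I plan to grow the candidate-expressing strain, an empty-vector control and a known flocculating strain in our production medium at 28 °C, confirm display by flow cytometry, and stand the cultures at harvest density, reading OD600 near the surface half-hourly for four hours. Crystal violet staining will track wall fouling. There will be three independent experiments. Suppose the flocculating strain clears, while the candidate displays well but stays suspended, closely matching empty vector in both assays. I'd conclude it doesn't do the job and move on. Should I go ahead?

The reading near the surface responds to how much light-scattering material remains there, which is very close to what we care about in a gravity harvest. If the protein did nothing useful, we would expect the candidate to track empty vector while the flocculating strain cleared. The question is whether a useful protein could produce that same picture.

Swimming or continued growth could keep a Vibrio culture turbid and offset some settling. Both would also happen during the real harvest, though, so they are part of the challenge the protein must overcome. Convection or scattering by the medium could obscure clearing, but the flocculating strain shows that clearing is both achievable and visible under these conditions.

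Could the cells be clumping without our noticing? Small aggregates might stay suspended, and clumping changes scattering per cell, so OD is an imperfect cell count. Still, it is hard to see how most of the biomass could leave the upper liquid while the readings matched empty vector for four hours. Clumps too small to sink in that time would not help us. Sticking to the walls would tend to mimic settling by lowering OD, and neither that drop nor extra crystal violet staining appears.

We should also ask whether the protein had a fair chance. Flow cytometry makes failed expression or export unlikely. It does not prove correct folding, and capsule or high salt could interfere with adhesion. But you are using the intended host, production medium and harvest density, so those possibilities would explain the failure without changing the practical decision. They would matter if you were claiming that the protein can never mediate adhesion.

Go ahead as planned, and move on if you get that result. I am quite confident that the risk of discarding a useful candidate is low, because you will have shown that it is displayed yet fails to deliver four-hour settling under your production conditions.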